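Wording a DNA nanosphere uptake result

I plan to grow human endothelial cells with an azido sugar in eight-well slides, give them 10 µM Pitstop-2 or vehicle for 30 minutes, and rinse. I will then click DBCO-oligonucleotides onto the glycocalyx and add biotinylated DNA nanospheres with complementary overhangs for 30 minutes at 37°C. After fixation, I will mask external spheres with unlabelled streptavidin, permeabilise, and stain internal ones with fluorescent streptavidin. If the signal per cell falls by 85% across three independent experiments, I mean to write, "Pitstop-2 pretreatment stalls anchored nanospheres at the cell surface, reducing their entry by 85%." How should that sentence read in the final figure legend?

The sentence makes two claims, that fewer spheres enter and that the missing spheres remain anchored outside. Each has to follow from what the staining can show.

Fluorescent streptavidin binds endogenous biotinylated enzymes as well as spheres. A background shared by both groups would shrink the apparent inhibition, however, and an 85% fall leaves little room for it. Fixation can let some masking streptavidin into cells, but a similar fractional loss in both groups would preserve the ratio. Incomplete masking would add surface signal and tend to hide a block. The solvent, azido sugar and DBCO treatment are common to both arms. Rinsing could allow recovery from Pitstop-2, but that would weaken an effect without creating one.

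Pitstop-2 itself does more than inhibit clathrin, affecting other uptake routes and the mobility of membrane proteins. The sentence names no pathway, so this is not a problem of mechanistic attribution. It does matter that the drug precedes both the click reaction and hybridisation. Any change in the amount or accessibility of labelled glycocalyx could reduce the number of spheres that attach in the first place. This is an unproven risk, but it would produce the same fall in internal fluorescence.

The unlabelled streptavidin then hides exactly the population needed to tell these explanations apart. A cell covered in stalled spheres and a cell that captured very few would both look dark. Three independent experiments establish that the reduction is reproducible, but cannot locate the missing spheres. The percentage likewise belongs to the measured signal, which is not a calibrated particle count.

The legend should read, "Pitstop-2 pretreatment (10 µM, 30 minutes) reduced intracellular nanosphere signal per cell by 85% relative to vehicle (three independent experiments)." This wording can be used with high confidence given that result. Surface stalling is plausible but unmeasured, so it should be omitted.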